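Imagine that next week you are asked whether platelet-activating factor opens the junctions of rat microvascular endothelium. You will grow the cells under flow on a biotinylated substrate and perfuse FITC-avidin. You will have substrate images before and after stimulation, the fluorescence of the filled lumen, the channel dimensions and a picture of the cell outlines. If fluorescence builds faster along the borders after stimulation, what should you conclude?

You should conclude that the junctions have become leakier. Some of you will hesitate, remembering that this preparation can mislead. That happens with streptavidin quantum dots, whose apparent permeability at rest is some four times that of avidin, although they are bigger. Whether those particles get across or are simply held by the cells is still unsettled. But look at what we are perfusing. Avidin is a protein about the size of albumin, and its accumulation along borders after an inflammatory stimulus means what you would ordinarily take it to mean.

So let us go through the measurement. First, use cell-free channels to confirm that fluorescence is linear with the amount of tracer and that the coating has binding capacity to spare. A saturated surface would flatten your curve.

Second, perfuse the monolayer with 0.09 µM FITC-avidin in Ringer's solution containing 1% albumin, and record the intensity of the lumen.

Third, photograph the substrate every 2 minutes for 20 minutes. Take each image during a brief flush without tracer, so that dissolved avidin doesn't count as deposit.

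Fourth, fit a line to substrate intensity against time. Divide its slope by the luminal intensity, and multiply by the channel's volume-to-wall-area ratio. You now have baseline permeability, in units of length per time. Don't worry if you can hardly see any deposit yet, as that is normal at rest.

Fifth, add 10 nM platelet-activating factor and repeat the imaging and the calculation, keeping the microscope settings the same.

Finally, lay the deposits over the cell outlines. This step matters most to your interpretation, because the slope tells you how fast the protein arrives and the overlay tells you where. If the slope rises and the deposits trace the borders, report junctional leak.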